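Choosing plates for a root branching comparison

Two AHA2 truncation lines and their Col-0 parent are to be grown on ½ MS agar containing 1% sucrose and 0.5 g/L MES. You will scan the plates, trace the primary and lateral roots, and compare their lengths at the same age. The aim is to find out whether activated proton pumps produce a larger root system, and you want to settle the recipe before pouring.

Check which structure you are measuring. This recipe can mislead when the trait is root hair length, because young AHA2 truncation seedlings acidify it and make shorter hairs than wild type, although they make longer ones on 10 mM MES. Hair scoring therefore needs both media.

Your tracings are of primary and lateral roots, and both show the expected gain in length on standard plates. The reversal in hairs does not affect that comparison. Pour the recipe you have and compare the root lengths as planned.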